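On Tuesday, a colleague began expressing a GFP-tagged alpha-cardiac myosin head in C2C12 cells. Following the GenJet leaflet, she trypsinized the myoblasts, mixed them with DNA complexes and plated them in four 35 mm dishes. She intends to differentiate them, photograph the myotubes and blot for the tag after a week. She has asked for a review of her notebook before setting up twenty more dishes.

She should change the procedure before scaling up. Transfection in suspension compromises myotube formation and yields little myosin, and denser plating will not compensate. She should grow attached myoblasts to approximately 95% confluence, replace their medium with 200 µL serum-free DMEM, and add 200 µL of complexes containing 2 µg DNA and 8 µL GenJet. Growth medium follows after 20 minutes at 37°C, and differentiation medium replaces it about 3.5 hours afterward. As supporting evidence is modest, she should first confirm fusion and expression in a few dishes.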